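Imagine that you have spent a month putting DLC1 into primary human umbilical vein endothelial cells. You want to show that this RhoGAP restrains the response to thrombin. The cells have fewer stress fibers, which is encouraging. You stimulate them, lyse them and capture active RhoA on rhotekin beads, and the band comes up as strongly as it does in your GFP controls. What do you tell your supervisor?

Say that the question is still open. Lysis mixed Rho from every part of the cell, and DLC1 can block activation at the basal membrane without lowering that total. You have to watch the basal membrane itself.

You do that with dT-2xrGBD, a fluorescent probe that gathers wherever the cell's own Rho is active. Total internal reflection fluorescence, or TIRF, illuminates only the layer beside the glass, so the probe's arrival becomes a rising signal.

Prepare three sets of probe-expressing cells on fibronectin, carrying GFP, GFP-DLC1 or inactive DLC1-R677E. You need both controls because the mutant can be dominant negative. Lock the focus and fix the angle. Taking a picture every 10 seconds, record for 3 minutes, add thrombin and record for 12 more. Subtract background, then divide each cell's mean intensity by its resting average. Compare at 2 minutes across three or more independent experiments.

Expect controls to climb by roughly half, although that estimate rests on few cells and needs a pilot. A flat DLC1 trace, alongside your strong band, supports local inhibition.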